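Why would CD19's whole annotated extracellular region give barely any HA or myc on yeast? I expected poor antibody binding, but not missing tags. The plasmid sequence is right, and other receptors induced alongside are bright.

The likeliest reason is that the whole annotated region includes a short, largely hydrophobic stretch next to the membrane. The annotation describes topology, and runs past the end of CD19's fold. That stretch can sharply lower display, as can the native signal peptide if you kept it, probably by making the fusion aggregate and stay in the ER. The tags are on the same polypeptide, so HA and myc disappear with it. Your bright neighboring cultures make the medium and staining reagents unlikely culprits.

Reclone roughly residues 20 to 278, dropping the last 13 or so extracellular residues and keeping the structural cysteines, in frame with both tags. Leave out the native signal peptide, since the vector supplies one. Clipping within CD19 is less likely, because in the usual Aga2p-HA-insert-myc layout it would leave HA bright.

Compare trimmed and original constructs using three fresh transformants each, induced at 18 to 20°C and stained at 24 and 48 hours for both tags and a conformational antibody such as FMC63. To check for retention, run an anti-HA Western on reduced whole-cell lysate beside a good displayer. Fusion protein in the lysate with little on the surface supports retention. No band could mean either degradation or failed expression, though failure in all three transformants argues against a bad clone.

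Expect trimming to restore the tags more than antibody binding, because the wild-type ectodomain is also unstable, with an unusual intertwined Ig fold, several disulfides and multiple glycosylation sites. Cooler induction may only help a little, so order a stabilized variant with trimmed boundaries at the same time. That is a better starting point than trying many linkers or splitting the interlocked domains. You could also make an error-prone library of the trimmed construct and sort for conformational antibody binding relative to myc. Selecting on tags alone can enrich truncated or misfolded protein.

If you need the native sequence, particularly for epitope mapping, express full-length CD19 in HEK293 cells. That is probably the quickest route to properly folded antigen, and avoids stabilizing mutations that might alter your antibody's epitope.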